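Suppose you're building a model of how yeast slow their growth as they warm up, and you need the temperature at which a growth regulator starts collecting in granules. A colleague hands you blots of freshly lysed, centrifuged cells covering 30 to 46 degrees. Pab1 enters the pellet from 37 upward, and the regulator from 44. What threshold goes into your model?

Don't type in 44 yet. That may just be where the association becomes tough enough to survive lysis. At gentler temperatures, your regulator could form foci and then dissolve in the tube, with Pab1 pelleting regardless. Ask for the series again, with half of each culture fixed between heating and lysis: one percent formaldehyde, an hour on ice, then 0.1 molar glycine. Find where the pellet-to-supernatant ratio first climbs above that of fixed, unheated cells while Pyk1 stays soluble. This approach has a short track record, so confirm your threshold by counting foci.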